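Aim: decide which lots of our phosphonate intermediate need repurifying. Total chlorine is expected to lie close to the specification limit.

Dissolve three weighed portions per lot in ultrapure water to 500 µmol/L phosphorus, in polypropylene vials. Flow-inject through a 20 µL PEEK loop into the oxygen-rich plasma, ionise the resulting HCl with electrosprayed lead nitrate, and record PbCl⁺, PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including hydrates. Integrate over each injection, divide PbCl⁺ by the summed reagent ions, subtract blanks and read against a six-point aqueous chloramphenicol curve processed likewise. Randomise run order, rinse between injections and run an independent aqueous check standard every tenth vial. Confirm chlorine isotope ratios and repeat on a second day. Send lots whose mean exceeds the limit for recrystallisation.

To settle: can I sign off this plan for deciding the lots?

With lots sitting close to the limit, even a small proportional bias could change the decision, so I want to know whether chlorine gives the same response in samples and standards.

Using chloramphenicol for a different compound does not worry me much in itself, since the plasma should destroy both structures and deliver their chlorine as HCl. Polypropylene, PEEK, blanks and rinses reasonably address contamination and carryover. Isotope ratios help exclude overlapping ions, while the check standard and second day cover drift.

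What differs is the phosphorus. Every sample brings 500 µmol/L, and the standards bring none. An oxygen-rich plasma should turn it into phosphoric acid and related species, which can react strongly with the lead ions needed to detect HCl. They could consume reagent ions, alter their proportions or remove PbCl⁺ after it forms. Dividing by the summed reagent ions might correct simple depletion, but only if PbCl⁺ falls in step with that sum. The hydroxide, nitrite and nitrate ions need not react equally with either acid, so I cannot assume it does. Suppression would pass lots that need repurifying, while overcorrection would send good ones back.

None of the listed checks would expose this. The aqueous check standard also lacks phosphorus, both chlorine isotopes would be affected alike, and a second day would reproduce the bias. Holding phosphorus constant makes any error similar across lots, but does not remove it from a comparison with an absolute limit.

I would not sign off until one change is made, which is to calibrate by standard additions of chloramphenicol to the sample solutions, keeping phosphorus at 500 µmol/L and the processing unchanged. If those slopes match the aqueous slope well within the margin needed for the decision, the aqueous curve can stand. Otherwise, I would decide the lots from the additions. I am fairly sure the risk warrants this, though unsure of the bias's size or direction.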